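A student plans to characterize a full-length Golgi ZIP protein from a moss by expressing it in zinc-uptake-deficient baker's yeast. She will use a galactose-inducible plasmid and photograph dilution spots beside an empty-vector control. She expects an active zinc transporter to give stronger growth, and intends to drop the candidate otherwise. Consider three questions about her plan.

1. Why might her rule discard an active protein?

An ER/Golgi ZIP can release enough stored zinc into the cytosol to hinder growth, even in a host short of zinc. This is established for Drosophila Catsup in ZHY3 yeast, which gives her reason to check for it with the moss protein.

2. What should she do if induction slows the strain?

She should spot tenfold dilutions of both strains on galactose/raffinose plates containing no additive, 20 µM TPEN or 3 mM ZnCl₂, include a non-inducing dextrose plate, and incubate at 30 °C. TPEN enters cells and chelates zinc, so it should relieve an excess, while added zinc should aggravate one.

3. Which outcome would support transport?

The moss ZIP strain must itself grow better with TPEN than without it. A smaller gap between the strains is insufficient, because inhibition of the control produces that too. Given true rescue and selective harm from zinc, she should keep the candidate and describe its behavior as consistent with zinc transport into the cytosol.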